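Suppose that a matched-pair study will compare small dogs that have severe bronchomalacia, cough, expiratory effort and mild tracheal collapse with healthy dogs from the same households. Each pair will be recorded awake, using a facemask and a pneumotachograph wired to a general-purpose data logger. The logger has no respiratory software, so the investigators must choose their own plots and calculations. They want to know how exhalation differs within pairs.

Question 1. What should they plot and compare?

Answer 1. They should plot flow and volume against time alongside each flow-volume loop, and compare the low-flow fraction of expiration and the expiratory volume-time area. Affected dogs breathe out in a quick burst followed by a prolonged tail, which fills around three quarters of expiration. Healthy dogs have very little tail. The customary search for a scooped or flattened loop fails because the affected dogs show neither shape, and their tail carries too little air to stand out against volume. Household matching does nothing to change that.

Question 2. How do they get the two values from the logger?

Answer 2. They calibrate a pneumotachograph suited to the dog's size and sample at 200 Hz. After several minutes of acclimation to a quiet room and a snug mask, they collect 5–10 repeatable, artifact-free breaths with the head neutral. A questionable tail calls for reseating the mask, re-zeroing the signal and recording again.

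For each breath, let T be total expiratory time and L be the interval from flow falling below 25% of its expiratory peak to end expiration. The low-flow fraction is L/T. Next, they integrate flow to obtain a volume curve that descends from tidal volume, V, to zero. If A is the area under that curve against time, the percentage area is 100 × A/(V × T).

Question 3. If the members of a pair have similar concavity, but the coughing dog has a fraction of 0.7 and an area of 20%, what follows?

Answer 3. That dog's exhalation is abnormal. It meets both of the unvalidated starting criteria, a fraction above 0.14 and an area of 31% or less. Similar concavity is expected and gives no reassurance. The investigators should assign disease status by bronchoscopy and report the within-pair differences in fraction and area as their main results.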